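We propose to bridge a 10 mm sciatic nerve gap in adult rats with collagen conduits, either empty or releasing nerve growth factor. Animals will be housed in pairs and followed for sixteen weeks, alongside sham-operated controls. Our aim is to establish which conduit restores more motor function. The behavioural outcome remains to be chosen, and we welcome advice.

Before you choose, note that your treatment may change a second property to which the customary outcome responds. A comparison then credits or blames the intended property for the other's effect. In brain imaging, anatomically guided smoothing can win an accuracy contest merely because it smooths less, and anatomy takes the credit.

The customary outcome here is footprint analysis, and nerve growth factor is known to sensitise pain fibres. Mice with compressed cords can retain more motor capacity yet walk with shorter strides and a wider stance, probably because they are guarding. I suspect that your treated rats could do likewise, making the better conduit look worse, though that needs checking after nerve repair.

Please record filament withdrawal and heat responses alongside gait, at baseline and fortnightly in all groups. Use forces appropriate to rats, and test the affected paw, remembering that a numb or weak foot may withdraw less. Base the motor ranking on endpoint swimming, which minimises paw loading, and rotarod, each relative to shams. Confine rotarod training to the endpoint, as repeated exercise could aid recovery. If treated rats walk worse but are more sensitive and perform better, report probable guarding.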